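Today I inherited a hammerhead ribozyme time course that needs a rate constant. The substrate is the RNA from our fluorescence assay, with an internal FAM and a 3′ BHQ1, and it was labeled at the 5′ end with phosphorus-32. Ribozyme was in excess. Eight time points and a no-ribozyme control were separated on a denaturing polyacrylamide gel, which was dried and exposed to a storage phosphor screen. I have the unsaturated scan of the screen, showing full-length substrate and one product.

A hasty correction for quenching would make cleavage look lower than it is, because it would inflate a substrate signal that was never suppressed.

The FAM–BHQ1 pair does make me pause. When such a probe is quantified by its fluorescence in a denaturing gel, BHQ1 can lose much of its effect, probably through chemical modification during the run. The relative brightness of product and substrate then has to be measured in the gel itself.

My image, however, records radioactive decay. Each radiolabeled substrate gives one radiolabeled fragment, and the condition of the quencher has no bearing on the counts from either. I can treat band signals as proportional to molar amounts.

I will locate intact RNA from the no-ribozyme lane, subtract background, and calculate the cleaved fraction as P/(P + S), using product counts P and substrate counts S. Then I will fit the fractions to A × (1 − exp(−kt)), leaving the plateau A free. If a single exponential describes the points well, I will report k.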